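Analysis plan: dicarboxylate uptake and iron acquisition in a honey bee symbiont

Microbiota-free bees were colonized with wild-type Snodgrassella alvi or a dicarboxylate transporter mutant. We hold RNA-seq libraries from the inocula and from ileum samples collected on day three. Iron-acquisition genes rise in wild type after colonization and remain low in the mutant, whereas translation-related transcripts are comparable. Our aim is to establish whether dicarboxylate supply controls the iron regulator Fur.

Mechanistic analysis will depend on a test of general responsiveness, since a quiescent population could retain its translation-related transcripts while inducing nothing. Both strains will carry a culture-validated, IPTG-inducible fluorescent reporter. Separate bees will receive inducer or vehicle shortly after colonization and on day three. For each replicate, we will divide cells above the vehicle threshold by all counterstained cells, and obtain viable counts.

Loss of an early response in viable mutants will be classified as quiescence. Retention will permit work on Fur. Failure of wild type to respond will make the test uninformative.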